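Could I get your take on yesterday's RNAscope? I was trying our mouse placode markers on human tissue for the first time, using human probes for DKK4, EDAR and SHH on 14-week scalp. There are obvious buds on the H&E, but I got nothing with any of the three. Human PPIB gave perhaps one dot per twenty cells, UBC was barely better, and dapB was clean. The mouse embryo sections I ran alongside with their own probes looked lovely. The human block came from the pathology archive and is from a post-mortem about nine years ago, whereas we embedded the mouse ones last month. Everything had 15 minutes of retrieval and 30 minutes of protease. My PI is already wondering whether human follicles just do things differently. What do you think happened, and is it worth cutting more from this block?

The RNA in that block is almost certainly degraded or inaccessible, so this run says nothing about whether human follicles differ. Usable tissue should give roughly four or more PPIB dots per cell and abundant UBC. Your mouse sections show that the shared reagents worked.

Post-mortem delay plus nine years of storage is the likeliest cause, and that damage is irreversible. Prolonged formalin fixation comes next and is sometimes recoverable, so I'd give the block one small trial.

1. Check the pathology record for maceration, post-mortem interval and fixation time. If the fetus was macerated, move on now.
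2. Cut a few fresh 5 µm sections after trimming past the exposed face. Using only PPIB and dapB, try 30 minutes of retrieval with 30 or 40 minutes of protease.
3. Include a recent human block or HeLa control slide, since the mouse run didn't test your human control probes.
4. Retry the targets only if PPIB reaches about four dots per cell in the buds themselves.

I expect it will still fail, so start requesting recent tissue, fixed promptly in neutral buffered formalin for 16 to 32 hours. Ask for trunk skin too, as it lags behind scalp and should offer more early placodes. The old block may still be useful for LEF1, SOX2 and P-cadherin immunostaining.

Judge any repeat by EDAR and SHH, since DKK4 will probably be below detection in uncultured human placodes even with good RNA. If that blank matters, validate the probe on human fetal skin cultured with WNT3A and RSPO2, which induce DKK4.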